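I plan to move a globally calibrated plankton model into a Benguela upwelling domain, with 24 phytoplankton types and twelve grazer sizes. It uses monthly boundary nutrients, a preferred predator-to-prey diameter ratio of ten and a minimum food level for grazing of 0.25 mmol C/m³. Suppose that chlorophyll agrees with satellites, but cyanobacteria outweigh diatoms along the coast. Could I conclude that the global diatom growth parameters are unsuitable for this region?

Best answer: You list one minimum food level for twelve sizes of consumer, so very different populations are being offered the same floor. A floor like that needn't be neutral. It probably secures the position of whichever competitor can live on the least nutrient, by limiting how far its consumers can reduce it.

Here that means the cyanobacteria, whose small grazers would quit too early. You would be blaming diatom physiology for something that grazing might have caused, and any increase in growth rates could hide one error beneath another.

So no, the result wouldn't identify the growth parameters. Giving all grazers the same refuge can produce just that combination of credible chlorophyll, tiny cells dominating the coast and diatoms ranking last. Raising the common value or widening prey preferences is unlikely to help. Scaling the threshold with grazer volume is the only demonstrated route to coastal diatom dominance among refuge forms, though support comes from a single region.

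Test it before tuning anything else. Set T = a·V^0.27 mmol C/m³, with V in µm³, and let each grazer respond only to preference-weighted food above T. Run a = 0.012 and 0.025 beside your present configuration, with growth parameters untouched. If the refuge is responsible, diatoms should gain near shore. Choose a against observed group biomass and the zooplankton-to-phytoplankton carbon ratio.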